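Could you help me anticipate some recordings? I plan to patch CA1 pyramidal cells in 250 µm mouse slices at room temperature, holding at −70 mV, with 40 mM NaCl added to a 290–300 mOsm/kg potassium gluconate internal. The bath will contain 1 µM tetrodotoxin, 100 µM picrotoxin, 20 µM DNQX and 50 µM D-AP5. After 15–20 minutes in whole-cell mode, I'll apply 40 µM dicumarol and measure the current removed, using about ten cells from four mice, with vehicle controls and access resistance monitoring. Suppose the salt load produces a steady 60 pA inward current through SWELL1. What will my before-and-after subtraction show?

Your subtraction will report any current that changes during drug application, so start with what chloride should contribute. The added NaCl makes the internal roughly 75 mOsm/kg hypertonic and raises its chloride to about 40–50 mM. With an ordinary bath, chloride reverses near −25 to −30 mV, so chloride efflux at −70 mV gives an inward current. Your 60 pA corresponds to roughly 1.4 nS, and blocking it will move the holding current outward.

The main question is whether dicumarol shifts that current by another route. It inhibits NQO1 and can uncouple mitochondria, which could open ATP-sensitive potassium channels and mimic block, or slow the sodium-loaded pump and hide it. With only about 25–30 mV of potassium driving force, mimicking the whole signal would take around 2 nS, a substantial fraction of the cell's resting conductance. Assuming your internal contains the usual ATP, prolonged dialysis and room temperature should buffer both effects during a short application. A small offset is plausible, but I would not expect it to dominate. Your blockers already remove the main synaptic and tonic GABA-A contributions.

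The other concern is continued swelling, since a current still growing during wash-in would make the subtraction too small. Waiting 15–20 minutes for a plateau, with time-matched vehicle and access monitoring, covers this well. Steady leak and pump currents cancel, so without active SWELL1 you should see little change.

Expect an outward shift developing over several minutes and approaching 60 pA, roughly 45–60 pA allowing for incomplete block in the slice. For example, a holding current of −100 pA would settle near −40 to −55 pA. Before minus after will therefore give about −45 to −60 pA, a fair and perhaps slightly low estimate of the SWELL1 current. Applying dicumarol to a few cells without the added NaCl will size any direct drug offset, which I expect to be small.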